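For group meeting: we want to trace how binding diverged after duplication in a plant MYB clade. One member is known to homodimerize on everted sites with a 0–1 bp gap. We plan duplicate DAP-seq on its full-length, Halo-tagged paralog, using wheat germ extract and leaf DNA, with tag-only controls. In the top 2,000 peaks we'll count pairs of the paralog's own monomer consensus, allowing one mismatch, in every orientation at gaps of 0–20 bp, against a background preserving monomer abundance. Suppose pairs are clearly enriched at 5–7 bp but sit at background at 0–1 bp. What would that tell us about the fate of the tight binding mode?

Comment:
We would be tempted to say that the paralog traded tight binding for a wider spacing, so we should ask whether tight binding could persist and still escape our count. Numbers are probably not the obstacle. A seven-base consensus with one mismatch occurs about once per 750 positions, so a few thousand monomer sites give only a handful of chance partners at each gap and orientation. Recognizable tight pairs in even 5% of our peaks would add a hundred.

Could the assay suppress dimers? The Halo tag or bead attachment might hinder one geometry, and wheat germ proteins might contribute to another. Still, we are using full-length protein, the tag-only control covers background capture, and enrichment at 5–7 bp suggests that paired sites are recoverable. Leaf methylation could mask some sites, but is unlikely to erase one spacing throughout the genome.

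The harder issue is what we count as a half-site. Each MYB domain contacts close to a turn of DNA, so at a gap of 0–1 bp the two footprints abut or overlap. The inner bases may have to accommodate both proteins, and cooperative contacts can pay for poorer individual matches. At 5–7 bp, each domain has room to read its usual sequence. If tight binding favors just two departures from the monomer consensus in either half, our search rejects those sites while retaining the wide ones. Preserving monomer abundance in the background cannot recover them. We do not know that this happens here, but it would produce exactly the proposed result.

We would therefore conclude, fairly confidently, that the paralog favors the wider spacing among consensus-like pairs, while leaving the fate of the tight mode unresolved. Before calling it lost, we should run one gel-shift comparison of both proteins on an established tight site from the known dimerizer, with half-site mutants. A cooperative complex from that member but none from a paralog that still binds DNA would be real evidence of divergence.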